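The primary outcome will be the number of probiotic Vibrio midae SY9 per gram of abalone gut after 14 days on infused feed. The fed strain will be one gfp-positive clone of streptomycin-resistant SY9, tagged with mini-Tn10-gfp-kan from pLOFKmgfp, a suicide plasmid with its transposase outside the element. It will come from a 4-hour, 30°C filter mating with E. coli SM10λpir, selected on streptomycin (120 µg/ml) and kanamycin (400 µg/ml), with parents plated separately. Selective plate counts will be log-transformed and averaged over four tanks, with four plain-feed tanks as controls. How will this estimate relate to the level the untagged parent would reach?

The tagged clone is a fair stand-in unless its construction changes survival in feed or gut. Multiple insertions are one possibility, but the transposase lies outside the element on a plasmid that cannot replicate in Vibrio without pir. It is lost with the plasmid, so a single stable insertion is the usual outcome. Occasional clones retain the whole plasmid, which a backbone PCR would reveal.

Even one insertion can interrupt a useful gene, and GFP and kanamycin resistance carry some expression cost. Most insertions in a normally growing clone have little effect, however, and marker costs are typically a few percent of growth rate. Such a cost could compound in a population left to persist unaided, but these animals are repeatedly dosed through feed, so gut numbers largely reflect intake, survival and passage. A substantial defect would be needed to shift counts beyond the several-fold variation plausible between tanks.

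The selection agents also deserve a look. SM10λpir is itself kanamycin resistant, but streptomycin removes it, while kanamycin removes untagged recipients. The high kanamycin concentration is reasonable because salty media weaken aminoglycosides, and the separately plated parents check both selections. Streptomycin resistance can have a fitness cost, but the immediate parent shares it. Resistant gut flora would appear in the plain-feed controls and can be distinguished by fluorescence. A brief filter mating at 30°C should leave no lasting physiological effect after regrowth.

The estimate should therefore approximate the level that the untagged streptomycin-resistant parent would reach, with any bias likely to be small and downward. Comparing the two strains' growth and viable counts in feed would guard against an unlucky clone, but nothing in the construction predicts a materially different result. The figure represents culturable SY9 per gram during continued feeding.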